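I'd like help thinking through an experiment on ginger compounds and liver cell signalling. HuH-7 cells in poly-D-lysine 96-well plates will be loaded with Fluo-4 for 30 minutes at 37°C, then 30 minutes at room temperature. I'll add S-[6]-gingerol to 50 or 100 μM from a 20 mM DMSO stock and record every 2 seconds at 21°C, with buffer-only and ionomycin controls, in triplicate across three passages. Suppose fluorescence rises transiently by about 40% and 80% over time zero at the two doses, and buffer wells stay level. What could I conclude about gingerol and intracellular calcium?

Your additions bring in 0.25% and 0.5% DMSO, so the solvent doubles along with the gingerol, and buffer-only wells don't separate the two. DMSO can disturb membranes and raise calcium, but that generally takes concentrations of a few percent or more. To explain your result, just 0.25% would have to raise fluorescence by 40%, which is unlikely if you predilute the stock so that cells never meet a plume of neat solvent. Matched DMSO wells are an easy confirmation, and I would expect them to stay close to baseline.

An optical or addition artefact also fits poorly. Gingerol absorbs in the ultraviolet and has no appreciable fluorescence under excitation near 490 nm. Compound fluorescence would also give a sustained step, whereas your signal rises and falls. Level buffer wells argue against a response to pipetting, and a modest transient is what you would expect when calcium enters the cytosol and is then cleared by working pumps.

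You could reasonably conclude that S-[6]-gingerol at 50 to 100 μM evokes a transient rise in cytosolic free calcium in HuH-7 cells at 21°C, with a larger response at the higher concentration. Report the 40% and 80% as changes in fluorescence relative to baseline, since Fluo-4 is nonlinear and these are not percentage changes in calcium concentration. The experiment doesn't yet identify a receptor or calcium source, or show that dietary exposures would do the same. I would next repeat it in calcium-free buffer with EGTA, and after thapsigargin pretreatment, to distinguish influx from store release, including the DMSO wells on those plates.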